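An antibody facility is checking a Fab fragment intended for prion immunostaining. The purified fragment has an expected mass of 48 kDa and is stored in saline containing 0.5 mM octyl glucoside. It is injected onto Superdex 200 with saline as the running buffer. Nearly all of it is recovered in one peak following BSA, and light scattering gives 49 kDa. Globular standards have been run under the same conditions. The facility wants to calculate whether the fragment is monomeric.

A freely partitioning particle explores the void volume V0 plus a fraction K of the pore volume Vp. Therefore, Ve = V0 + K × Vp. For similarly shaped proteins, K falls roughly linearly with log mass.

Adsorption breaks this relationship. Detergent-treated prions apparently wait on the matrix until micelles release them near BSA, so both elution and scattering can describe the micelles. Sedimentation is then needed to distinguish the large multimers typical of late disease from the small oligomers that can dominate early infection or amplified material. Evidence across labs is mixed, so test such samples on velocity gradients with standards.

That mechanism requires micelles, whose concentration is (total detergent − critical micelle concentration) / aggregation number, or effectively zero below the critical concentration. Octyl glucoside forms micelles at around 20–25 mM. At 0.5 mM, this sample has none, and the ordinary relationship applies.

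Fit Ve = a − b log M to the standards, then calculate M = 10^((a − Ve)/b) for the Fab's apparent mass. Scattering gives 49/48, or about one Fab per particle, so report a monomer.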